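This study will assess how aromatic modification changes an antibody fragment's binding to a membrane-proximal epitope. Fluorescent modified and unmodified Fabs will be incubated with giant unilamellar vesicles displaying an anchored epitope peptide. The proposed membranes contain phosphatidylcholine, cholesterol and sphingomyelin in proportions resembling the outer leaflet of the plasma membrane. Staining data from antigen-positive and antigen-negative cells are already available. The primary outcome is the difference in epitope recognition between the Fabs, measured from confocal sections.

The proposed membranes reproduce a cell's lipids but omit its carbohydrate layer. Aromatic conjugates can adsorb to such surfaces despite negative cell controls, and cholesterol increases this adsorption. Rim fluorescence will therefore count as recognition only after the following qualification.

1. Binding will be expressed as equatorial membrane intensity divided by background, for a minimum of 20 vesicles per condition.
2. Peptide-free vesicles containing 0 to 5 mol% DSPE-PEG2000 will receive the most adhesive conjugate at assay concentration. The smallest percentage giving the unmodified Fab's baseline will be adopted. Approximately 3 mol% is anticipated, but because this estimate derives from a single Fab, every lipid mixture will be titrated separately.
3. Both Fabs will be measured on PEGylated vesicles bearing no peptide, intact epitope or an alanine-substituted nonbinding epitope, with peptides at one per 250 lipids. The primary comparison will proceed only if signal requires intact epitope, consistent with the cell staining.
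4. PEGylated POPC vesicles bearing epitope will serve as the positive control. Absent binding of unmodified Fab in cholesterol-rich membranes will not alone indicate failed reconstitution.

Results will not be reported as cellular affinities.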